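## One gel factor does not fit every structure

In ultrastructure expansion microscopy (U-ExM), a structure's spacing can depart from the gel's expansion factor even when cell length and a reference structure follow it. Applying one factor to everything is therefore unsafe, whether you are predicting expanded spacings or converting them to native distances.

In trypanosomes, cell length and axoneme diameter follow the gel, yet corset microtubule spacing is roughly a quarter wider than the electron microscopy (EM) value times the gel factor. A narrow search around that prediction can miss the real period.

## Measure the spacing directly

Measure your gel factor, then acquire confocal stacks, starting with 50–100 nm pixels and 100 nm z-steps. Average-project about ten patches lying parallel to the image plane. Fourier-transform each, inspect the full spectrum and select the strongest band of periodic signal. The period is the reciprocal of its spatial frequency.

Inverse-transform the band and its complement separately. The band should reproduce most of the microtubule pattern, and the remainder should not. This is a workable way to confirm the peak.

If you automate the analysis, set the search window around the band you find.

## Why the spacing might differ

A likely explanation is that structures expand by different amounts depending on their composition. Alternatively, the EM reference may be too low, or the corset may spread where cells flatten on glass. Direct measurement gives the expanded spacing whichever explanation is right. Recovering native distances requires an independent reference for that structure.

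## Where this applies

The mismatch is established for lateral corset spacing near the coverslip in procyclic *Trypanosoma brucei*, using formaldehyde/acrylamide U-ExM. The presence, position and shape of structures in these cells agree with EM. For other life stages, species, dimensions or expansion chemistries, assume neither a match to the gel nor the same excess.

By default, measure each structure's spacing directly, search broadly before setting a narrow window, and report the result in expanded units alongside the gel factor.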